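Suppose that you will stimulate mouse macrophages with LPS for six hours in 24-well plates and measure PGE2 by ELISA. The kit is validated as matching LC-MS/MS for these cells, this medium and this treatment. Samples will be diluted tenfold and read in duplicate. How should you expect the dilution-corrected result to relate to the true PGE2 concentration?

**Model answer.** A single binding signal is being assigned to one member of a chemical family. Such readings run high when relatives contribute appreciably. In activated macrophage supernatants, PGE2 kits can exceed LC-MS/MS notably, probably through recognition of other cyclooxygenase products. Findings vary between laboratories, so a kit should be treated as a relative readout until checked against isotope-dilution LC-MS/MS.

Here the validation is that check. A specific method accounts for the whole signal under the very conditions planned, leaving no appreciable excess. I therefore expect the true concentration, within ordinary assay error. I would average the duplicates, read them against the standard curve, multiply by ten and report the result as PGE2.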